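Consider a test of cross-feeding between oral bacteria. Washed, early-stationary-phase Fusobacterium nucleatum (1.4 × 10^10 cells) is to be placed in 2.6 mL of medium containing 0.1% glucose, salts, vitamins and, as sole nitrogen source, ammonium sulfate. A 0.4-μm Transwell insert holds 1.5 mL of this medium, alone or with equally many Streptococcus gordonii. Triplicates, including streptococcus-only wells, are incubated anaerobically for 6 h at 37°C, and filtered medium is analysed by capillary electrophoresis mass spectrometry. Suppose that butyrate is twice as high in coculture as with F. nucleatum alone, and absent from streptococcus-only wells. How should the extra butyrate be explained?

The extra butyrate is best explained by F. nucleatum producing more per cell in response to diffusible products of S. gordonii, most plausibly through cross-feeding.

The streptococcus makes no butyrate on its own and lacks the usual pathway, so the fusobacterium is the source. The membrane keeps the two populations apart while letting small molecules through, so the effect does not require contact.

Could coculture simply contain twice as many fusobacteria? To double the butyrate accumulated over six hours, their numbers would have to average twice those in monoculture, which requires more than one doubling. Yet they start at about 5 × 10^9 cells per mL, already as dense as a fully grown culture in rich broth. They are washed, stationary-phase cells of a species that depends on amino acids, and the medium supplies none. The whole well contains only about 4 mg of glucose, which the streptococci also consume, whereas another 1.4 × 10^10 cells would represent several milligrams of dry biomass, roughly speaking. Fermentation of so little substrate cannot build that much, so growth cannot account for a twofold difference.

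The two populations are therefore acting as essentially nongrowing suspensions. S. gordonii releases compounds, such as amino acids and fermentation acids, that can feed or redirect fusobacterial fermentation. The butyrate result alone does not identify which is responsible, but candidates are metabolites that accumulate in streptococcus-only wells and are depleted in coculture.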